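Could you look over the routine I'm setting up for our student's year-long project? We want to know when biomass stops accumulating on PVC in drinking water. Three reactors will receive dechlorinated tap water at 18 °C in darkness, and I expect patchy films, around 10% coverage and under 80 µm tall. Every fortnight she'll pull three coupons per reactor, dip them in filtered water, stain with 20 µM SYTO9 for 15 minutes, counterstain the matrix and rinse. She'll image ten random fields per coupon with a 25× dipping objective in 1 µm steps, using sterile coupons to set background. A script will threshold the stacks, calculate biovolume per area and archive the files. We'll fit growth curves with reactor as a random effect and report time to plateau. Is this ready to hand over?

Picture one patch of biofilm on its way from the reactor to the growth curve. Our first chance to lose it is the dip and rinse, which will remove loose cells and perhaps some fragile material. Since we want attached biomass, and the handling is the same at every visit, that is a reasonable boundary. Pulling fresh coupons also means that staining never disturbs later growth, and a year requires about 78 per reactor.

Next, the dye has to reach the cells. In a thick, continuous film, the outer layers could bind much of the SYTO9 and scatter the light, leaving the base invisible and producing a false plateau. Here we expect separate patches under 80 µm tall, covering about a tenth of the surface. But can a single patch behave like a thick film? Its centre may be densely packed however bare the surrounding PVC is. Reasoning cannot tell us whether fifteen minutes at 20 µM is enough. The few experimental results we have on these films suggest that their larger clusters can look hollow under such staining, probably through poor dye penetration, so biovolume can stall while cell numbers rise several-fold. Our script would report that as a plateau.

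The smallest check takes minutes: open XZ and YZ sections through the largest clusters, because projections conceal their cores. Bright interiors support using biovolume for that date, though they say nothing about older films. Dark interiors make it a lower bound, but could also be real cavities, so we need a cell count to settle the trend. Rising counts with flat biovolume mean we are missing growth, while flat counts support a real plateau.

Before handing over, I would add both checks to every visit. For the count, she should split each coupon before staining, sonicate one piece for three minutes in filtered, dechlorinated water, scrape and rinse it, and measure cells per area by flow cytometry. Where the trends disagree and clusters look hollow, we use the counts.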